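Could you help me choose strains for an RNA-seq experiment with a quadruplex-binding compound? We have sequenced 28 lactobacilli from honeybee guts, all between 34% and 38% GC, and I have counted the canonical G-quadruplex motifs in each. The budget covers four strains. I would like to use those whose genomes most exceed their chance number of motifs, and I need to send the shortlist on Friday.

Ranking against whole-genome shuffles is the natural first move, but it may simply select your patchiest genomes. Kilobase-scale G-rich stretches produce motifs by chance, and global shuffling flattens them, exaggerating the excess.

Instead, shuffle within consecutive 1-kb windows, preserving dinucleotides and window order, 1,000 times per strain. Scan both strands identically and rank by log2((observed + 0.5)/(shuffled mean + 0.5)). Shortlist only strains whose counts these shuffles rarely reach. Most apparent leaders may drop out. If fewer than four remain, choose the rest on other grounds and do not call them enriched.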